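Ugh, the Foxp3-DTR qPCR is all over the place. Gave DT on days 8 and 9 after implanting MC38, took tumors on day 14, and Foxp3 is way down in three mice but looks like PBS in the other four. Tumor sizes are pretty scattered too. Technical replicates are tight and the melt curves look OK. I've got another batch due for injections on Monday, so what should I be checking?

The likeliest problem is your harvest time. Tregs rebound within days of the last DT dose, so by day 14 a well-depleted mouse can look like a control. Tight replicates and clean melts make the PCR itself an unlikely culprit, but a split that sharp also deserves a genotype check.

1. Test for rebound by taking blood 24 to 48 hours after the second dose and staining for CD4 and intracellular Foxp3. Expect roughly 90% depletion or better. If every mouse depletes, timing is the likely explanation.
2. Check sex and genotype before Monday. The usual knock-in is X-linked, so heterozygous females keep DT-resistant Tregs that quickly fill the gap. You need hemizygous males or homozygous females. If yours is the DEREG transgenic, resistant Tregs can grow out in either sex.
3. See whether the four share a cage, injector or DT aliquot. Intraperitoneal injections sometimes miss, and DT loses activity with repeated thawing. Use a fresh aliquot and dose by weight, usually 25 to 50 µg/kg.
4. Consider what bulk RNA is measuring. Depletion draws T cells into the tumor, so total Foxp3 can look normal even when Tregs are a smaller share. Run Cd3e, Cd8a and Ifng on your existing cDNA. High Cd8a and Ifng in those four would suggest depletion followed by rebound, while PBS-like levels point toward genotype or delivery.

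For Monday, randomize by tumor volume, keep the two initial doses and bleed every mouse. If you can spare three per group, take tumors and spleens for flow a day after the second dose, since blood doesn't prove depletion in the tumor. To maintain depletion through day 14, continue DT every other day, weighing daily and watching for autoimmunity. Include DTR-negative mice given DT if you have them.

MC38 sizes often scatter, so plot each tumor against its own pretreatment volume. If you can't confirm genotypes in time, go ahead, save ear tissue and decide your exclusion rules before seeing the growth curves.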